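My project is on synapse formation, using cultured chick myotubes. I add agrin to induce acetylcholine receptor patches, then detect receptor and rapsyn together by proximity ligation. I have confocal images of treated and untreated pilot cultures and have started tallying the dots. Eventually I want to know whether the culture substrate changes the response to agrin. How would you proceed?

Agrin gathers these proteins together, so your tally could stay level while the dots swell. Evidence from another clustering pair, STIM1 and Orai1, is inconsistent between labs, so check this in myotubes.

In equally amplified pilots, measure dot number, total area and integrated intensity, normalised to myotube area. Also calculate mean dot size as total dot area divided by number. Use one threshold per experiment, without splitting or excluding big dots. Before comparing substrates, select the readout that most repeatably separates agrin-treated from untreated cultures, and stay with it.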